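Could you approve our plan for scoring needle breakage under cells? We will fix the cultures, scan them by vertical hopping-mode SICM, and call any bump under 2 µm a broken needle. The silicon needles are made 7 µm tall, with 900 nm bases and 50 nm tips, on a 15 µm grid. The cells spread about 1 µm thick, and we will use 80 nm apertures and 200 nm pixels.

Cell movement during a slow scan would ordinarily be a concern, but fixation removes it.

Your score, though, equates recorded height with true height on something extremely steep. Feedback based on blocked current can ignore a narrow, upright portion, probably because it blocks too little, and respond only to wider material below.

If an intact needle protrudes through a cell, its bare walls are only about 3.5° from vertical. You could record just the collar of membrane, and so overestimate breakage.

I wouldn't approve it yet. Exposed tips can be invisible from directly above, so a short bump may be either a stump or an intact needle. Tilt the pipette and hopping axis to about 33° above the chip, allow hops comfortably over 13 µm, and transform to substrate coordinates before scoring. Intact shafts should then appear, but the evidence is sparse, so confirm this on a known array and compare some scored bumps with electron microscopy.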